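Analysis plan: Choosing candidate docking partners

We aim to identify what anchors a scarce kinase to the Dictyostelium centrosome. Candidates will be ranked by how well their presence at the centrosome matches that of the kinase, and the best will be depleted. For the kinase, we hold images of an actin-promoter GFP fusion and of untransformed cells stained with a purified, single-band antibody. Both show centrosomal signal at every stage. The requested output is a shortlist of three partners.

Ranking will wait until the kinase's residence is established. Assuming permanence would exclude partners present only in mitosis. Surplus fusion can prolong apparent residence, and the antibody might independently recognize a similarly sized structural protein, so the matching images cannot justify that exclusion.

1. We will insert mNeonGreen at the end of the endogenous coding sequence without adding a promoter, confirm integration by PCR, and check growth, development and mitotic duration against the parent. Insufficient signal will be addressed with a tandem tag at native expression.

2. We will film the line with red tubulin every 15 seconds, starting before interphase microtubules break down, which defines zero.

3. Each arrival or departure time t will be scaled as t/A before anaphase and (t−A)/(C−A) afterward, with A marking anaphase onset and C cytokinesis. We will report means, standard deviations and cell counts.

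4. Candidates present throughout the measured window will remain eligible, including permanent components. Outside that window, the kinase will be recorded as not detectable.

Antibody cross-reaction will remain a hypothesis unless staining persists in kinase-depleted cells.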